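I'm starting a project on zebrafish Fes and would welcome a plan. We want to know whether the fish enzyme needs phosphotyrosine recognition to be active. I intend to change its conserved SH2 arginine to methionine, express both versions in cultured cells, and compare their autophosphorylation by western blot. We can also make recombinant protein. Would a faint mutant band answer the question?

It wouldn't by itself. In human Fes, the equivalent mutation, R483M, removes binding but also shifts NMR signals on the isolated SH2 domain's kinase-activating face. The fish protein may behave similarly, so begin by overlaying peptide-free HSQC spectra of its normal and mutant domains and locating differences on the predicted interface. Above all, measure both purified kinases' initial rates without SH2 ligand, using a short unprimed substrate, equal enzyme and equal activation-loop phosphorylation. A deficit there suggests trouble beyond binding, and your next move should be a different pocket substitution.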